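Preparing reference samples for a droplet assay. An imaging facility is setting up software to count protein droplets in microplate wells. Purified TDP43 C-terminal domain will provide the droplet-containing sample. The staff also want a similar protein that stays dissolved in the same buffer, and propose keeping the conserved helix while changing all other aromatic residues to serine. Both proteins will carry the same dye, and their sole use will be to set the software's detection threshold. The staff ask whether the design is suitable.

The design is suitable. Aromatic residues help drive condensation of this domain, and replacing them broadly is a reasonable way to obtain a dispersed reference.

More care is needed when such a mutant is used to ask whether a biological activity requires condensation. The two tryptophans flanking the TDP43 helix support exon skipping even though droplets can form without them. Removing every aromatic thus damages splicing for an additional reason, which keeping the helix does not prevent. For a rescue experiment, one changes only the phenylalanines to serine, blocking condensation while largely retaining splicing.

The facility's proteins will only set an image threshold. No activity is being measured, so losing a splicing function cannot distort the answer. The staff can proceed with the proposed mutant.

1. Purify both proteins and exchange them into the same buffer. Spin out any aggregates from the stocks, since these could be counted as droplets.
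2. Measure concentration with a method suitable for both proteins, such as amino acid analysis. Removing tryptophan and tyrosine reduces absorbance at 280 nanometers, so the wild-type extinction coefficient will not apply.
3. Mix a small, equal fraction of labeled protein into each sample so that brightness is comparable.
4. Prepare matched concentration series, holding salt, pH, temperature and incubation time constant. Include wells of buffer alone to reveal dust and optical background.
5. Inspect the wells directly. Choose conditions in which wild type forms clear droplets and the mutant remains uniform. If routine samples will contain RNA, repeat this check with RNA, which can alter condensation.
6. Acquire images with identical settings, and set the intensity and size thresholds to detect wild-type droplets while rejecting background in the mutant wells.
7. Check those thresholds on a freshly prepared plate against manual counts.

Record the conditions with the thresholds, and repeat the calibration if the buffer or optics change.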